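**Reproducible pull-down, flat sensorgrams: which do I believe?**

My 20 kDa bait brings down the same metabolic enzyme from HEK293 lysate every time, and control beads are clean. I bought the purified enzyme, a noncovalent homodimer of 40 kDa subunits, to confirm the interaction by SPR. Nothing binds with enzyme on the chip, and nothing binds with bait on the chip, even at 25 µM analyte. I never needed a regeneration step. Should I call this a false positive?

**Best answer:** This pattern can arise when bait captures free subunits in lysate by their dimerization surface. Concentrated purified enzyme is mostly assembled, hiding that site whichever partner you immobilize. Make a monomer surface before giving up.

1. If you can, fractionate untreated lysate by size exclusion and find the enzyme by mass spectrometry. Elution near 40 kDa suggests free subunits were available.

2. Amine-couple the enzyme at low density with light activation, favoring one tether per dimer. Write down the immobilized response.

3. Run bait at about 0.05–25 µM without acidic regeneration. You already have the reverse orientation.

4. If it is still negative, apply 10 mM glycine for 30–60 seconds and return to running buffer. Start at pH 3 and move toward pH 2, using the mildest pulse that works.

5. **Confirm that the immobilized response plateaus at half.** A smaller loss suggests incomplete dissociation, multiple tethers, or dimers that separated during coupling.

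6. Repeat the bait injections. For one site per subunit, Rmax = remaining response × bait mass / subunit mass. If 400 RU remained, your ceiling would be 200 RU.

7. Check that unrelated analytes ignore this surface and that bait ignores an unrelated acid-treated protein. Separately, flow enzyme peptides of 15–20 residues, from inside and outside the structural interface, over immobilized bait. Screen at 20 µM, then titrate. Binding confined to interface peptides supports the explanation.

Keep the hit if either form binds specifically and with concentration dependence, and state which. Discard it if the verified monomer is negative too. Without verified dissociation, call it unresolved.

The evidence for this approach comes from just one protein pair, so rely on your controls. It won't suit subunits that unfold irreversibly, and binding proves neither native folding nor a role in cells.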